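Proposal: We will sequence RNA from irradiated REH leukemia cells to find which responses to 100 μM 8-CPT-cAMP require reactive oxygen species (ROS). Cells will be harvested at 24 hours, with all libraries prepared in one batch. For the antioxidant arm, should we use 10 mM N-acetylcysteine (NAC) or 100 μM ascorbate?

Review: Batch effects are the usual concern, but preparing the libraries together addresses that. My concern is that everything one inhibitor changes will be labelled as its target's work, including whatever it changes by other means. In amyloid research, a chaperone that blocks one route to protein clusters also neutralises clusters made by another, so the first route gets credit for both.

Your equivalent is that NAC with 8-CPT-cAMP drives these cells into apoptosis even without radiation, apparently independently of scavenging. The expression changes of dying cells would enter your list as ROS-dependent.

Choose ascorbate, which scavenges without this killing, and give it an hour before the agonist. Before making libraries, confirm that it lowers ROS and compare 24-hour death in unirradiated cells given vehicle, agonist, ascorbate or both. Judge safety from the combination, since even NAC looks harmless alone.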